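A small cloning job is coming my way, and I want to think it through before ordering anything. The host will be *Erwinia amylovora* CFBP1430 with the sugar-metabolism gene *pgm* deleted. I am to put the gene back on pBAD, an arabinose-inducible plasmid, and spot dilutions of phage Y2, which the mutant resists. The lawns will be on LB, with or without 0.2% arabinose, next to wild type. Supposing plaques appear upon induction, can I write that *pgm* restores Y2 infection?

Normally I would compare induced with uninduced cells and credit the gene. The weakness is that induction changes two things, gene expression and the sugar in the plate. That matters in this very mutant, where 0.2% arabinose on LB restores infection by phages Bue1, L1 and S2 without any *pgm*. For those phages I would need the mutant carrying empty vector, with and without arabinose, and could credit only the rescue that the gene added. Wild type would be no help, being sensitive regardless.

My phage, though, is Y2. Arabinose alone does not restore Y2 infection of this mutant on LB. Galactose does, but I am not adding galactose. So my strain, medium and readout are a combination in which the inducer is known not to rescue, whatever explains its effect on the other phages.

I will pour the plates as planned, spot the Y2 dilutions and compare titers. If induction brings the plaques back, I will write that *pgm* restores Y2 infection.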